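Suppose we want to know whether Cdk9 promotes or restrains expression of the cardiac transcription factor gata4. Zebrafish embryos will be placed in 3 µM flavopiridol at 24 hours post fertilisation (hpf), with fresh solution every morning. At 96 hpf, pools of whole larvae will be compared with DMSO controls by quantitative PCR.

Add a collection within the first few hours of dosing, and measure both gata4 and Ser2 phosphorylation of RNA polymerase II then and at 96 hpf. Give each collection same-age DMSO controls, blot for total polymerase if possible, and validate the RNA reference, since housekeeping transcripts can fall too.

Fresh drug does not ensure lasting suppression. Under this regimen, phospho-Ser2 drops but is normal again by 96 hpf, while gata4 passes from below control levels to above them. The final sample alone would suggest that Cdk9 restrains a gene whose expression initially fell. Nor would a final blot suffice: in colon cancer cells given other CDK inhibitors, MCL1 mRNA rebounds within a day with phosphorylation still low.

Use the 96 hpf result if phosphorylation stays equally low and the transcript change holds. If phosphorylation never drops, establish inhibition first. Otherwise, describe the late result as a response to prolonged exposure, and take a provisional direction from the earliest sample with confirmed inhibition. Because flavopiridol also inhibits other kinases, test that direction genetically, measuring how much Cdk9 protein is removed.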